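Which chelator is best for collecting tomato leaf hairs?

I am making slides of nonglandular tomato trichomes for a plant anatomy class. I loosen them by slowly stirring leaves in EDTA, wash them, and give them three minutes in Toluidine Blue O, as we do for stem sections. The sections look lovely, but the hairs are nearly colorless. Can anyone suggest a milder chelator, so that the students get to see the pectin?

Try a much longer stain before changing chelators. In Arabidopsis, stirred trichomes need about an hour in this dye, whereas bead-vortexed ones mostly color in five minutes. The likely, unproven reason is that undamaged walls admit dye slowly. Your sections have been cut open, so their timing is a poor guide.

Tomato needs its own time course. Wash the hairs into phosphate-buffered saline and, using a cut tip, mix 20 µL portions with 20 µL of 0.02% (w/v) aqueous dye. Keep them dark for 5, 30, 60 and 120 minutes. Mount in water and tally pinkish purple, faint and clear hairs under bright field. Schedule the class around a time when the purple share has leveled off.

Also vortex one portion with glass beads as a dye check, and put another in Ruthenium Red. If the latter reddens, there is pectin to see, and your Toluidine Blue conditions are what need work. Suspect extraction only if both Ruthenium Red and the long stain stay weak, and verify it chemically before blaming the EDTA.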